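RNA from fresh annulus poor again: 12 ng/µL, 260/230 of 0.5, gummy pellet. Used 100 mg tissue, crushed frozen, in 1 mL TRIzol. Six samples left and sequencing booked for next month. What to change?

The gummy pellet is most likely proteoglycan coming down with the RNA and trapping guanidine, which would also explain the low 260/230. The fix is less tissue per mL, a high-salt precipitation and a column cleanup.

Use 50 mg of finely powdered tissue in 2 mL TRIzol, split between two tubes, and homogenise immediately. Spin at 12,000 g for 10 minutes at 4 °C and discard the debris. Add 0.2 mL chloroform per tube, separate, then re-extract the aqueous phase with chloroform.

Precipitate each with 0.25 mL isopropanol plus 0.25 mL of 0.8 M sodium citrate and 1.2 M NaCl, which keeps proteoglycans dissolved. Wash twice in 75% ethanol, redissolve and pool onto one silica microcolumn. Treat with DNase, add an extra wash and elute in 15 µL.

Keep the six samples at −80 °C and try this on spare annulus this week. If the pellet is still gummy, halve the load again. If it is clean but the yield is poor, grind more finely or try a fibrous tissue kit with proteinase K.

Judge the result by Qubit and Bioanalyzer, since NanoDrop is unreliable on dilute, dirty RNA. Ask the facility now about low-input, ribosomal depletion libraries, which often need only 10 ng and tolerate some degradation. The existing prep may even be usable after cleanup.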